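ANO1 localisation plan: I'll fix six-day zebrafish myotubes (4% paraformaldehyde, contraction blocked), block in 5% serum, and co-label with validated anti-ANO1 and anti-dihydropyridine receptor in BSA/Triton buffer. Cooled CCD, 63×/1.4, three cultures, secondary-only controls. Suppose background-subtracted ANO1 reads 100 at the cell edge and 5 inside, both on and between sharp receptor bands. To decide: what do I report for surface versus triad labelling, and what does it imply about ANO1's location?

Report strong ANO1 labelling at the cell surface and no detectable enrichment at triads. Edge signal is about 20 times the interior signal (100 versus 5), and the ratio on versus between receptor bands is about 1. This places ANO1 predominantly in the surface membrane, the sarcolemma, of these myotubes.

The interior pattern is the main reason. The dihydropyridine receptor marks the junctions between T-tubules and sarcoplasmic reticulum, so a protein concentrated there should rise and fall with its bands. ANO1 reads 5 in both positions. That low, even signal could be out-of-focus light from the surface, slight nonspecific binding or a small diffuse pool, and it should not be scored as triad labelling.

Could the preparation or optics be hiding ANO1 in the triads? That would require the junctions to be lost in fixation, inaccessible to antibody or blurred together. Sharp receptor bands in the same cells show that they are preserved, reached by antibody and resolved. A 1.4 NA objective resolves roughly 0.25 µm, comfortably below the band spacing of roughly 2 µm. The bright edge shows that the ANO1 epitope survives this fixation and that the antibody works in this buffer. Masking confined to ANO1 at triads would be needed, and nothing here suggests it.

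For the figure, show both channels and the merge, with one line scan across the cell to display the edge peaks and another along it to display flat ANO1 against periodic receptor peaks. Give the edge-to-interior and on-band-to-between-band ratios for each of the three cultures, with the secondary-only images at matched exposure. The 20-fold figure describes staining intensity, so keep it distinct from the share of total protein.

Wording for the results: "In six-day zebrafish myotubes, ANO1 localised to the surface membrane and showed no detectable enrichment at dihydropyridine receptor-positive triads."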